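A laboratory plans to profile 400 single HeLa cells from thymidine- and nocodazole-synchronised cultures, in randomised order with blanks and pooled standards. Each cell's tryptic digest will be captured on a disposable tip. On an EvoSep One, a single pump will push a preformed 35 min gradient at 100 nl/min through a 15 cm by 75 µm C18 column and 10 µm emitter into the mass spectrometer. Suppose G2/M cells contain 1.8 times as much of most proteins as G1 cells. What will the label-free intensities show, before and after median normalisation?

Let's start with what reaches the detector. Each tip carries one whole cell's digest, with no adjustment to equal peptide loading. At a few hundred picograms we are far from overloading the column, so a cell with 1.8 times the protein should give roughly 1.8 times the signal.

We might worry that 100 nl/min is hard to hold steady over 400 runs. But the gradient is preformed and pushed by one pump, so we aren't relying on two pumps to mix tiny flows accurately. To erase or mimic our effect, drift would have to change the response by tens of percent and track cell-cycle stage. Randomisation breaks that link, and the pooled standards would reveal a deteriorating emitter or shifting retention. We should expect some scatter, with little bias.

Now let's ask what median normalisation was built for. It comes from bulk digests loaded in equal amounts, where most proteins are assumed unchanged and any overall shift is technical. Our cells lack that property, because their overall shift is biological. If we multiply most proteins by 1.8, we multiply the median by 1.8, and dividing by it cancels the difference. One wrinkle is that larger cells yield more faint identifications, which lowers their median, so we should compare proteins detected in both groups.

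Before normalisation, then, we expect most proteins to be about 1.8 times as intense in G2/M, a log2 shift of about 0.85, with more identifications per cell. After median normalisation, those proteins will sit near a ratio of 1. A protein with constant copies per cell will appear to fall to about 0.56, and only those rising more than 1.8-fold will appear increased. We should use the unnormalised intensities for amount per cell and the normalised ones for relative composition.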